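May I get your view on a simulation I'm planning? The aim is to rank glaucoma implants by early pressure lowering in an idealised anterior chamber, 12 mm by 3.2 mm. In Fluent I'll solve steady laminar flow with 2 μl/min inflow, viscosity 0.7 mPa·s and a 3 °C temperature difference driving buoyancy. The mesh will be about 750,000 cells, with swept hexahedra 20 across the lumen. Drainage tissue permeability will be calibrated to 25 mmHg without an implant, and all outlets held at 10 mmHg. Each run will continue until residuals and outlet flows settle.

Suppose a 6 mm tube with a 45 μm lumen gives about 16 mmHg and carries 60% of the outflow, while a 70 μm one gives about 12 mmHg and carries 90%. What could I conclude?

If these results were wrong despite settled residuals and outlet flows, one suspect would be the mesh, since a solver can converge on a poorly resolved answer. Almost all the implant's pressure drop occurs in the lumen, where the Reynolds number is about 1 and the profile is parabolic. Twenty cells across should capture its resistance within a few percent. Even a 10% error would shift pressure by less than 0.5 mmHg, whereas reversing the ranking would require a nearly sixfold error in relative resistance.

A hand calculation provides an independent check. The calibrated tissue resistance is 15 mmHg divided by 2 μl/min, or 7.5 mmHg per μl/min. Poiseuille's law gives about 5.2 in the same units for the 45 μm tube and 0.89 for the 70 μm tube at equal length. Placing each in parallel with the tissue predicts 16.2 mmHg with 59% through the implant, and 11.6 mmHg with 89%. Both match the simulation. Coarse resolution of the buoyant circulation couldn't disturb this, because its pressure differences are far below 1 mmHg.

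The other step invisible to convergence checks is the fixed 10 mmHg outlet, which prevents the model from ever predicting hypotony. Early bleb pressure could well be several mmHg lower. With the implant outlet near zero, pressures would be roughly 10 mmHg for the narrow tube and 2 mmHg for the wide one. This matters for safety claims, but a shared outlet pressure in that range leaves the ranking intact.

The results therefore support the intended conclusion: the 70 μm implant lowers early pressure more, by about 13 mmHg against 9 mmHg for the 45 μm implant under the stated conditions. The gain is modest relative to the sixfold resistance reduction because pressure is approaching the outlet value. Hypotony risk and performance after scarring remain separate questions.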